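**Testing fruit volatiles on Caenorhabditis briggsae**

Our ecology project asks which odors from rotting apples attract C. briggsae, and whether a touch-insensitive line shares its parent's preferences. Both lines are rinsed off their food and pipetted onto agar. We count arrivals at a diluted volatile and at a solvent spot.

1. Watch a rinsed batch first. Washed C. elegans mec-4 mutants clump for roughly 15 minutes, but that timing may not carry over.
2. If yours clump, withhold odor from both lines until the slower has dispersed. Otherwise it misses the fresh gradient, which discarding origin counts cannot repair.
3. Apply volatile and solvent, then azide to both 5 minutes afterward, so nothing is trapped before odor arrives.
4. After a shared interval exceeding two hours, compute (odor − control) / (odor + control) from trapped animals alone, to avoid penalizing slow crawlers.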